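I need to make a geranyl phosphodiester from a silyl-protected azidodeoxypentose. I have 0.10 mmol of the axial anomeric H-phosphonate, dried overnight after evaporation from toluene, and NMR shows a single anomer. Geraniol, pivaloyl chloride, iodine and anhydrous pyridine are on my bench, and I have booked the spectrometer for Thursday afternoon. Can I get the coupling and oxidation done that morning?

Start on Wednesday, and get some dry 2,6-lutidine. With a sugar this reactive, pyridine can attack the anomeric carbon and expel the activated phosphorus group, leaving much of your material as an N-glycosyl pyridinium salt. Lutidine's methyl groups obstruct that reaction. Use it for the oxidation as well as the coupling. Whether a quick, cold run in pyridine would escape the problem is unknown.

Stir your salt with 0.50 mmol of geraniol in 1 mL of lutidine for ten minutes, then drip in 0.25 mmol of pivaloyl chloride at room temperature. These proportions should help limit the pivaloylated by-products that accompany allylic alcohols. Track the coupling by ³¹P NMR and move on as soon as it finishes, probably after about 22 hours.

At 0 °C, add 0.15 mmol of iodine in 1 mL of 50:1 lutidine/water. An hour later, quench with thiosulfate in triethylammonium bicarbonate, extract into chloroform and chromatograph with triethylamine present. Your diester should resonate near −2 ppm. Simple alcohols give about 40%, but allow for roughly 25–45% with a terpenol.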